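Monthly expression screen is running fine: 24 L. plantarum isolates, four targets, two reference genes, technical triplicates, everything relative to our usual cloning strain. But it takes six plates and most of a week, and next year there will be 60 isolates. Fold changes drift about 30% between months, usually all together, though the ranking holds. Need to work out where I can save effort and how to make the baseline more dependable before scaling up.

The likeliest source of drift is my cloning strain. Every fold change is divided by that one sample, so its variation moves everything together while preserving the ranking. I can check by recalculating old runs against the geometric mean of all 24 isolates. If the drift disappears and their ΔCq values are steady while the cloning strain's wander, that settles it. Otherwise, I'll check reference gene stability, harvest density and medium batches.

For scaling up, I'll make these changes:

1. Use the mean of a fixed panel of six to eight isolates as the baseline, keeping the cloning strain as an ordinary sample.
2. Freeze a large cDNA pool in single-use aliquots at −80 °C and run it for each gene on every plate to correct run differences.
3. Drop to technical duplicates if replicates usually agree within 0.3 cycles, but keep both reference genes.
4. Move to 384-well plates if possible. Sixty isolates and six genes in duplicate take 720 wells, so two plates with controls, versus about nine 96-well plates.
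5. Since the ranking holds, measure new isolates in three independent cultures, then retest quarterly in rotation. The panel plus about 18 others each month fits on four 96-well plates.

I'll run both baselines for two months so the old results stay comparable.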